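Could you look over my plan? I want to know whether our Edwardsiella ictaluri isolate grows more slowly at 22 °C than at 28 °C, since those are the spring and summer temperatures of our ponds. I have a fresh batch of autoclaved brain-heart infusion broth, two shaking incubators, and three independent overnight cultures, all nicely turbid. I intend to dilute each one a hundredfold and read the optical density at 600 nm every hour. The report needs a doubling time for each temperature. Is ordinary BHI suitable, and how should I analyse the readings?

Use your ordinary BHI broth and calculate doubling times from the exponential part of each curve.

The medium becomes a concern with this species when you count colonies. On plain BHI agar, it can produce patches instead of separate colonies, probably because isolated cells cannot cope with peroxide in the plate. Counting agar is therefore supplemented with bovine liver catalase at 100 U/mL. Your measurement is the turbidity of a well-inoculated liquid culture, so no step depends on a lone cell growing on agar. That plate problem gives you no reason to supplement your broth.

I would run the experiment this way.

1. Bring the broth to each test temperature before inoculating, so that the early readings are not affected by warming or cooling.
2. Split each overnight culture between the two temperatures at your planned dilution. Keep flask size, fill volume and shaking speed the same, and include an uninoculated flask in each incubator.
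3. Read every hour until the cultures have passed through several doublings, subtracting the sterile broth reading each time. Dilute samples that exceed your instrument's linear range and correct for that dilution.
4. Plot the natural logarithm of corrected optical density against time for each flask. Select the straight stretch, leaving out the lag, readings close to the blank, and the approach to the plateau.
5. Fit a line to that stretch. Its slope is the growth rate µ per hour, and the doubling time in hours is ln(2)/µ.
6. Calculate the difference between temperatures for each starter culture. Report both mean doubling times and the mean paired difference with its confidence interval.

Your sample size is three pairs, however many readings you take. Allow a longer day for the cooler flasks, and state in the report that the doubling times are based on optical density.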